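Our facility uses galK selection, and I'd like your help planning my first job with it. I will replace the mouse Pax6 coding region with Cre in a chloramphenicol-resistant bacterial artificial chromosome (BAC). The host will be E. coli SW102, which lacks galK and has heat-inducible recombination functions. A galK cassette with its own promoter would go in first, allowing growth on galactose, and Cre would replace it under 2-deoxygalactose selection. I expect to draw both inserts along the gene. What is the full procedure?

Make the galK intermediate in both directions and continue with one that stays intact after regrowth. At human transthyretin in BAC RP11-571I2, a different temporary cassette, rpsL-kanamycin, gives stable clones when designed to oppose the gene and fails when designed to follow it. It remains unsettled whether this extends to galK or Pax6. If it does, your drawing would give no workable intermediate, and covering that possibility costs only another primer pair and screen.

1. Define U as the 50 sense-strand bases before the start codon and D as the 50 after the stop codon. Read the cassette from its promoter, and write primers 5′ to 3′.

2. For the version following Pax6, use U plus the cassette's first 24 bases, paired with the reverse complement of D plus the reverse complement of its last 24. For the opposing version, exchange those two cassette-binding segments.

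3. Amplify both with fresh reagents, remove template with DpnI, and purify. Electroporate separately into one induced batch of BAC-bearing SW102. Wash away rich medium and select at 32 °C on galactose minimal plates containing chloramphenicol and the strain's required supplements.

4. Examine the same number of colonies per version by PCR across each junction, matching the internal primers to the direction.

5. Retransform positive BACs into fresh SW102 to separate edited from unedited copies. Regrow, check a restriction digest by pulsed-field electrophoresis, and confirm galactose use and 2-deoxygalactose sensitivity.

6. If both pass, either will do. If one passes, proceed with it, and attribute the difference to direction only after repeating the other with new primers. If neither passes, try a proven target and review induction, primer design and BAC integrity.

7. Induce the chosen clone and introduce Cre in the direction of Pax6, whose promoter must drive it. Select on glycerol minimal plates with 2-deoxygalactose and chloramphenicol. Retransform, repeat the digest, and accept a clone whose insert and junctions sequence correctly.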